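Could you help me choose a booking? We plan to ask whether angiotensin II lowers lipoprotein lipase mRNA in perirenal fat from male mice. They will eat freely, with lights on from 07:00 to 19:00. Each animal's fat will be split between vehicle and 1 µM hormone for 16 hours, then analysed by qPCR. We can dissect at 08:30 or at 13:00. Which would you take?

Most people would worry about baseline differences between mice, but splitting each animal's fat already handles those.

I would look instead at what the tissue experiences before the standard treatment starts. Living material brings its recent physiology along, and uniform handling afterward may not undo it. Mouse melanoma cells that have grown crowded, for instance, form poorer tumours despite high viability, probably because they have shifted toward a slower-growing state.

For your explants, the equivalent of life in the flask is the donor's day up to dissection. If that leaves the fat insensitive, both halves will look alike, and you might wrongly conclude that mouse fat ignores the hormone.

Knowledge of rats suggests where to start. In freely fed males, angiotensin II suppresses this transcript in perirenal fat collected six or twelve hours after lights-on, but not at lights-on or mid-dark. That probably reflects the supply of a signalling protein, phospholipase C β4. Access to food is thus insufficient, and your earlier booking lies near the unresponsive time.

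Take 13:00 provisionally, with chow available until euthanasia. The rat evidence is thin and may not transfer, so first compare mice collected at 07:00 and 13:00. Calculate treated minus vehicle ΔCt for each animal and compare the groups directly. If mice share the pattern, suppression should be stronger at 13:00.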